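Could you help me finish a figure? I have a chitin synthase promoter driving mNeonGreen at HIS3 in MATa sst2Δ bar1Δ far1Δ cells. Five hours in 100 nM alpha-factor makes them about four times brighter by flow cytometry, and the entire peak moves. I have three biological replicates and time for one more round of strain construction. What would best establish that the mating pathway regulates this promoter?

Most people would delete STE12 next, but losing the response wouldn't settle it. Pheromone can boost reporter protein three- to fourfold in sensitized cells regardless of promoter, even without FAR1, and that also requires Ste12.

Build PGK1 and TDH3 promoter versions at HIS3 instead, and treat them alongside yours. Keep shmoos in the gate, subtract treatment-matched autofluorescence, and divide by linear side scatter before taking treated-to-untreated ratios. Check that both controls come out near one. If yours stays clearly above them, you have evidence of induction to confirm by measuring mRNA.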